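Finding few altered sites inside a catalogued imprinting region, one might conclude that its parent-specific DNA methylation is intact. But catalogue boundaries are approximate, and most of the informative sites can lie just outside them, where nobody has counted.

Likewise, a maize geneticist may reject a candidate fertility-restoring mutation because one fertile descendant lacks it. That plant may simply have acquired a different restorer, and the candidate may be correct. In both cases, an inflexible entry condition removes true evidence before anyone inspects it.

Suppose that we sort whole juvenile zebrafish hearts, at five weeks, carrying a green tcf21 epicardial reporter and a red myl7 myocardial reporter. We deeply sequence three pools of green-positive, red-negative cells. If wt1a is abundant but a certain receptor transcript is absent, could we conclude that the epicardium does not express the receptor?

The result would describe only the cells admitted. The red cutoff corresponds to the catalogue's edge, and a faintly red epicardial cell to the imperfect maize candidate. In 96-hour larvae carrying tcf21:NLS-EGFP and myl7:mCherry-CAAX, such cells occur on the ventricle, so excluding them depletes that region and probably enriches the outflow tract. Juveniles may or may not behave similarly. If they do, a ventricular receptor could be missed, while wt1a, expressed in both regions, would look normal.

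Locate any double-positive cells in confocal sections of five-week hearts before excluding them. If they are epicardial, sort them into their own tube, check that sarcomeric transcripts are low relative to cardiomyocytes, and assay the receptor there. Until then, report it as undetected in red-negative epicardium, which may only partly represent the ventricle.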